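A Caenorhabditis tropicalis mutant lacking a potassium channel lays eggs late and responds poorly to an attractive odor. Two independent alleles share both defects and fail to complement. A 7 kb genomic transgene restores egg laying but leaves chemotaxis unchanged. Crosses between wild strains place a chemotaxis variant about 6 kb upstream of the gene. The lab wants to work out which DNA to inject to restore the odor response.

The design follows from what each observation can reveal.

A cross detects a regulatory element only if the parents carry functionally different versions of it. An essential element that is identical in both produces no signal. Rescue, however, requires all the essential elements, whether they vary or not. The mapped position therefore sets no outer boundary on the DNA required, and an upstream variant says nothing about how much downstream sequence is needed.

The alleles tie both defects to the channel, and restored egg laying shows that the transgene makes working protein. Faulty expression in the cells controlling chemotaxis is thus a likely explanation. Extending the construct just to the variant would still omit any shared elements farther out.

Next, consider what each outcome teaches. A short construct that fails gives no hint of which end to extend, whereas a long one that works can be trimmed. So begin with roughly 25–40 kb on each side, including the whole of any neighboring gene containing the variant. Here the total is 50–80 kb plus the gene. A fosmid holds about 35–40 kb, so you need two or three overlapping clones, which can recombine within an array.

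Inject them together at about 10 ng/µL each with a fluorescent marker. Alongside, inject each fosmid singly, the compact construct and the marker alone, which can itself alter behavior. Score each phenotype separately in at least three independent lines per mixture, with at least three assays per line.

If only the combination works, shorten each end in turn, and disrupt the channel gene to exclude rescue by a neighbor. If nothing works, go wider or add complex genomic carrier DNA.

The flank lengths cannot be derived. They rest on a single C. elegans locus and may exceed what you need, and long flanks may either supply enhancers or prevent silencing.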